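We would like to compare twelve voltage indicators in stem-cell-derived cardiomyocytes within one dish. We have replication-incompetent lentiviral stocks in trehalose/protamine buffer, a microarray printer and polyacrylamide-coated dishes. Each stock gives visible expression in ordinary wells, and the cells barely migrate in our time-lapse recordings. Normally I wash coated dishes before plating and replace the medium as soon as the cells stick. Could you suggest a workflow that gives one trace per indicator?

The most important change is to leave out both your initial wash and your early medium replacement. Dried vector appears to remain mostly on the surface and transduce cells that settle there. Rinsing may move it, or loosely attached cells carrying it, to other spots, so that a trace mixes several indicators.

1. Coat the whole gel with fibronectin. Your cells scarcely move, so they do not need confining islands.
2. Print only the vectors and let them dry. Include duplicates and mapped vector-free positions, and put distinguishable colours or localisations next to each other.
3. Store the dishes on ice and use them that day. Freezing substantially reduces transduction.
4. Gently add the cardiomyocytes in complete medium straight onto the unrinsed print, at a density suitable for your recordings.
5. Let the dish stand for one hour at room temperature. This is longer than the 30 minutes used for HEK293 cells.
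6. Top up the medium gently without removing any, and transfer the dish smoothly to 37 °C and 5% CO₂.
7. Make the first medium exchange at 48 hours. Established arrays tolerate exchange and perfusion.
8. Once expression is visible, count cells at the vector-free positions. The fluorescent count divided by the total estimates contamination. If it is high, review pipetting, dish movement and crowding before considering washes.
9. Record each spot and check that its cells respond together. Down-weight pixels whose time course disagrees with the spot's, average to obtain its trace, and compare duplicates. Coupled cardiomyocytes can beat together whichever indicator they express, so synchrony alone does not prove purity.

The case against rinsing is qualitative and comes from HEK293 cells, and its explanation is untested. Since your cells and coating differ, include rinsed and unrinsed dishes in your first print run. Adopt a rinse only if those dishes perform better.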